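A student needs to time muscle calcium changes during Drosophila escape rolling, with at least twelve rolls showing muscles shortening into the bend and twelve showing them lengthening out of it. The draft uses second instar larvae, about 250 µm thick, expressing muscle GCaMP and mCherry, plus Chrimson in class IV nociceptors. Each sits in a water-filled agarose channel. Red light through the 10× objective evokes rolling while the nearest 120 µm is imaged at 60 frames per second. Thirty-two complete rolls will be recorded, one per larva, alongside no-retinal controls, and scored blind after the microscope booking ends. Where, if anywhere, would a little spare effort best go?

The light used to excite GCaMP and mCherry can also activate Chrimson, so some larvae may start rolling before the red pulse. That matters little when calcium is timed against muscle movement within a complete roll. Red light could leak into the mCherry channel, but the no-retinal controls should reveal this, along with responses to heat or visible light alone. Movement changes apparent brightness, which is what the mCherry reference helps correct.

The stimulus also has a direction, since it enters through the objective and may excite the nearer nociceptors more strongly. Larvae direct their rolling according to where they are stimulated. Meanwhile, the channel that keeps each animal in view also restricts how it can bend and which surfaces it can push against. Either influence could favor one relationship between bend and rotation. Because 120 µm covers only about half the body, that relationship determines whether the visible muscles are traveling into the bend or out of it. A complete roll brings different muscles into view, but they can all pass through the same phase while the opposite phase stays hidden on the far side.

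Thirty-two rolls therefore need not give anything like sixteen of each kind. Even with equal odds, one category would fall below twelve about one time in nine. With a three-to-one bias, the rarer category would average only eight. Such a bias is only a possibility, but the draft would reveal it after the microscope is no longer available.

The spare effort should go into a running tally during acquisition, classifying each roll from mCherry alone so that calcium timing can still be scored blind. If both kinds are accumulating after the first ten larvae, continue until each reaches twelve. If one is scarce, deliver the red light from the opposite side and use the remaining booking, with extra larvae as needed, to fill that category.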